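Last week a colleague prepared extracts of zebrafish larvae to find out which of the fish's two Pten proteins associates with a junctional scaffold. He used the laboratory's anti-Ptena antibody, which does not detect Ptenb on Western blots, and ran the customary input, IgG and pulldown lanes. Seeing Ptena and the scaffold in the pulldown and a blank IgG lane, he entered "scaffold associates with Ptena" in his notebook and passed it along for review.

The blank lane argues against general stickiness, but the assignment to Ptena is premature. Selectivity was tested only on denatured proteins. If the antibody also binds folded Ptenb, a Ptenb partner would produce exactly this picture.

The most useful addition is an identical pulldown from ptena-null larvae beside the wild type. A morpholino knockdown would be less convincing, because leftover Ptena could explain any signal. He should compare the antibody's target region between paralogs, obtain a selective Ptenb detection antibody, and probe all three lanes from each genotype for both paralogs and the scaffold. Ptenb may appear on the beads even when it is too dilute to see in the input.

Should Ptenb and the scaffold be absent from the mutant pulldown yet present in its input, recovery depends on Ptena. Should both exceed IgG, the antibody cross-reacts, and the entry should read "paralog unresolved." He should then check whether the mutant has extra Ptenb, which would inflate the effect, and repeat with an antibody that passes the null test.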